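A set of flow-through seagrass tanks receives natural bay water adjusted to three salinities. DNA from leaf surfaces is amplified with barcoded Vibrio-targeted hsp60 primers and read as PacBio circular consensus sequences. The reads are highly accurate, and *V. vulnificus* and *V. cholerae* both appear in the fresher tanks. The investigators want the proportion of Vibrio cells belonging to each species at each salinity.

Follow a cell through to its reads. It must release DNA, its hsp60 copies must bind primers, and the products must amplify and be sequenced. Combine these stages into a relative efficiency e_i. If species i has cell share p_i, its expected read share is

r_i = e_i p_i / Σ(e_j p_j).

Reads therefore mirror cells only when efficiencies are equal, however accurate or numerous the reads are.

The departure has a likely direction. *V. vulnificus* and *V. cholerae* tend to have high efficiencies, so either one at a fifth to a quarter of reads may be overstated about twofold. Both possess an hsp60 copy on each of two chromosomes, a possible cause along with primer affinity. The denominator is the community's mean efficiency, so inflation shrinks as efficient species take over and can differ between tanks. Some other species fall severalfold short. A fixed halving cannot account for either effect.

Since p_i is proportional to r_i/e_i and the shares total one,

p_i = (r_i/e_i) / Σ(r_j/e_j).

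To obtain r, trim genomic hsp60 references to the amplicon, keeping both copies labeled. Exclude off-target reads, beginning with a threshold of 90% identity to Vibrio, then classify and combine copies by species. Quantify total Vibrio by qPCR, because sparsely colonized leaves will give poorly determined shares.

To obtain e, carry an even mixture of counted cells of the main species through extraction, PCR and PacBio sequencing. Set e_i to read share divided by cell share. Any common scale factor cancels in the formula. For species absent from the mixture, substitute a range of values and present the interval in p.

The derivation assumes that relative efficiencies stay constant. Test this by correcting uneven mixtures processed the same way, and take their residual errors as a guide to uncertainty. The expected direction comes from sparse laboratory evidence, and other primers, strains, cycling programs or neighboring species might alter or invert it.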